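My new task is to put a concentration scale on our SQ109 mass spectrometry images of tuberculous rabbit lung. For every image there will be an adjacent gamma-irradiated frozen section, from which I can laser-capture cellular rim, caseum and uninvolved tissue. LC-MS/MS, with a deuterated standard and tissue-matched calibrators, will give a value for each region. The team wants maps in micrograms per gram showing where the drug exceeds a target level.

If I pasted those values straight onto the images, the whole map would read low, and rims would look about four times poorer relative to lung than homogenates suggest. Captured rims give roughly a tenth of the SQ109 concentration in whole cellular lesion homogenates, whereas uninvolved lung gives about two-fifths of its homogenate value. A standard added during extraction misses earlier losses and trapped drug. No one has pinned down the reason, and working faster won't remove the gap.

So I must request unirradiated tissue from the same animals for homogenates, matching the anatomy closely to avoid flattening real contrasts. For each tissue I'll fit F = homogenate concentration ÷ captured concentration, then check that readings multiplied by F follow the homogenates across animals and times. That makes my maps consistent with homogenates without proving them accurate.

Caseum will probably lack a homogenate. Lending it the cellular lesion factor is an assumption, so I'll redraw it across a plausible span of factors. I'll calibrate each region from its scaled value and mark caseum as above or below target only where every version agrees.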